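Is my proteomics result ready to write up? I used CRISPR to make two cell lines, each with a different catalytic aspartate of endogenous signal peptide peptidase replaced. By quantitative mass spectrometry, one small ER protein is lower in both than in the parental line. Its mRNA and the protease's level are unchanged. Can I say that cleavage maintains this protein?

You can say only that those residues are needed. They can also help grip and protect an uncleaved partner, so both edits could lower your protein by releasing it. Make a PAL-motif knock-in, leaving the aspartates untouched, and verify normal expression and localization with no cleavage of a known substrate. Compare co-immunoprecipitation across lines, correcting for target recovered. If your protein stays at parental levels, cleavage is dispensable. If it falls in every mutant despite intact binding, favor proteolysis. This approach has little precedent, and losing binding everywhere would leave you undecided.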